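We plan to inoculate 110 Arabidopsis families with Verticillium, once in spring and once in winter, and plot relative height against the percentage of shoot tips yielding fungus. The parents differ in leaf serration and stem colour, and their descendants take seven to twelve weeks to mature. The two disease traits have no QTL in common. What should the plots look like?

Your points will represent groups that differ substantially in a third quantity. If that quantity contributes to the plotted values, it can create a pattern that gets attributed to something else. Microscopists meet this when measuring height with a hovering pipette: the gap beneath it varies with surface charge, so a charge difference shows up as extra thickness.

For you, the third quantity is time to maturity, and it is associated with both axes. In this system, slow families tend to retain less height and to be less colonised. Fast families therefore drift towards the upper right, looking healthy while carrying more fungus. Reading their appearance as resistance would lead you to keep the wrong ones.

Having no QTL in common does not make the traits independent. Expect a loose upward trend, with r around 0.3, probably due in large part to development. To get your own prediction, record days to maturity in mock plants and score colonisation at first fruit maturity. Multiply maturity's correlation with relative height by its correlation with colonisation, then use a partial correlation to see what remains. Include shared reference lines and calculate spring and winter separately, because stunting ranks can reverse between seasons.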